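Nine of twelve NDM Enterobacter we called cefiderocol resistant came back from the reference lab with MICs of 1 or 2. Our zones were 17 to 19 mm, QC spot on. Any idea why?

Most likely your discs are overcalling resistance, a recognised cefiderocol problem in NDM producers. Their MICs cluster near the EUCAST breakpoint of 2 mg/L, where zones discriminate poorly, and 17 to 19 mm would be susceptible by CLSI.

- Disc or agar brand can shrink these zones without shifting the very susceptible QC strain. Retest the nine with another brand of each.
- Heavy inoculum or colonies within the zone may contribute. Repeat at 0.5 McFarland with a second reader, and tell the reference lab about persistent inner colonies, which can indicate heteroresistance.

Provided they used iron-depleted broth microdilution, trust their MICs, amend the reports and your antibiogram, and tell the clinicians. Refer future NDM isolates with zones within or below the area of technical uncertainty, since even small zones can be falsely resistant, and report cefiderocol as pending until the MIC is back.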